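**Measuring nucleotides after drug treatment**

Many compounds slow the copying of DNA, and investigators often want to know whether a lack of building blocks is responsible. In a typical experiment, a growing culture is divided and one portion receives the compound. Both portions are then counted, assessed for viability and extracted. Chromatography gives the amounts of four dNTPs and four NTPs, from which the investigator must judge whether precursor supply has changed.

Pools reflect consumption as well as production. If the compound spares ribonucleotide reductase, expect slower replication to leave a modest surplus of some dNTPs. Two effects can disguise this as scarcity: dying cells lose nucleotides, and rising NTPs depress dNTP/NTP ratios. Therefore, compare dNTP/ΣNTP between cultures only when summed NTPs are proportional to intact cell number. In all other cases, compare amounts per intact cell. Suspect restricted supply when several dNTPs remain markedly reduced. Accumulation is not found consistently across systems, so test all four pools in yours.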